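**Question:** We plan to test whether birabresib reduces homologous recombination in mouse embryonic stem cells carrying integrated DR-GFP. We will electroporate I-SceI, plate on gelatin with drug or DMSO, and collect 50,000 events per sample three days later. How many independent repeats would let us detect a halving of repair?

**Best answer:** That assumes halving repair halves the signal, but your treated cells manufacture that signal, and a drug can influence it separately. Malaria screens meet this problem when toxic doses leave damaged parasites countable, possibly because sick host cells cannot clear them, and active compounds get missed.

In one glioblastoma line, birabresib makes the related EJ2-GFP reporter fluoresce without nuclease. That is only grounds for suspicion in your cells, but such background could cancel the drop, however many repeats you ran.

First pilot DMSO and drug, each with and without I-SceI, for the full three days. If uncut background stays level, calculate your repeats from the variation between pilot runs. If it climbs appreciably, spend those repeats on pre-cut, non-replicating reporter plasmids, read at 24 hours with intact controls for each treatment.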